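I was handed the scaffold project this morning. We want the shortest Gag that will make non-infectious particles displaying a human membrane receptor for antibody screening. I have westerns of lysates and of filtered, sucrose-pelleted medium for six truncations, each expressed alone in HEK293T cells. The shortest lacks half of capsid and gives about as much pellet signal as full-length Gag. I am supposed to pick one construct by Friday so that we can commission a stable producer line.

My choice depends on the winner actually making particles, and these blots only tell me that Gag leaves the cells and sediments. A truncation that cannot assemble could do that too, probably as aggregates on shed membrane. We might spend months building a line that secretes debris. Finding the receptor in the pellet would not reassure me, as those membranes could carry it. Protease protection would not either, because vesicles also shield their contents.

So I need thin-section electron microscopy before we order anything. I will put the leading candidates, full-length Gag and empty vector through independent transfections and fix them at about 48 hours. A candidate passes if it shows spherical buds and free shells resembling the control's, roughly 100 nm wide. If I see only dense stretches of membrane, I will have its pellet imaged before dropping it.

Among those that pass, I can rank yield by pellet-to-lysate ratio relative to full-length Gag. If there are no images by Friday, I will recommend waiting or using the full-length scaffold.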